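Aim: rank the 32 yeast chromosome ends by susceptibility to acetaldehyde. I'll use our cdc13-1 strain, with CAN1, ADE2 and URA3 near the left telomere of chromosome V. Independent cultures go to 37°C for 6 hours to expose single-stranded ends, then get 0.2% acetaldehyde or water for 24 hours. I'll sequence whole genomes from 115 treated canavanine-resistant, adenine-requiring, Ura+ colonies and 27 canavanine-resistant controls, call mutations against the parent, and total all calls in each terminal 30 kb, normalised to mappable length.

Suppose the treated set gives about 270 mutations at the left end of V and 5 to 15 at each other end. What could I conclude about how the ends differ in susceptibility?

A lesion can form at any resected end, but it reaches the final count only if it becomes a mutation in a colony chosen for sequencing. Canavanine resistance requires a CAN1 mutation, and adenine requirement an ADE2 mutation, while Ura+ selects against simple loss of the arm. Cells mutated only at other ends are left behind.

With both reporters in the terminal 30 kb, the 115 colonies are therefore virtually guaranteed to contribute about 230 mutations at V-left, whatever its susceptibility. That is roughly 85% of the 270. Normalising to length does not remove this, nor do the controls, which were selected for only one hit.

Subtraction leaves about 40, still above 5 to 15, but that remainder is also biased. Selecting double mutants picks cells in which this particular end was extensively single-stranded and damaged, enriching for neighbouring passenger mutations. Among the other ends, 5 to 15 is about the Poisson scatter expected around a mean of 10.

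These data would neither show that V-left is more susceptible nor support a ranking of the others, which look broadly similar. V-left should be excluded from this comparison. Ranking all 32 requires many more mutations from treated and water-control colonies picked without reporter selection, or duplex sequencing of the unselected populations.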